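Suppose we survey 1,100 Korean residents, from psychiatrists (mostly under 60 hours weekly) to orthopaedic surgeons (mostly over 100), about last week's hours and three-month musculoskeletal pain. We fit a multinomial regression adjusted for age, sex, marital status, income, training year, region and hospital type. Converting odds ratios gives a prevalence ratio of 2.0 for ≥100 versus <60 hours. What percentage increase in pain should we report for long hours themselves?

Let's start with what our pain question responds to: aching from any cause, including standing at an operating table, retracting limbs and wearing lead aprons. Our longest hours come from specialties such as orthopaedics and our shortest from largely seated ones such as psychiatry. Neither specialty nor physical workload is in our model.

If hours did nothing, what would we see? As a rough illustration, suppose 80% of the long-hours group do heavy physical work, against 10% of the short-hours group. If that work doubles pain prevalence, we get 1.8 divided by 1.1, or about 1.6. If it triples prevalence, we get about 2.2. With jobs this different, the type of work could plausibly explain much of our result.

Smoking and drinking are unlikely to differ enough, or affect pain strongly enough, to do the same. Distress may partly result from long hours, so adjusting for it could remove a real effect.

We can report 100% higher adjusted pain prevalence among residents working at least 100 hours than among those working under 60, but we cannot give a percentage for hours themselves. For that, we need comparisons within specialties, accounting for physical demands per hour, and we should expect a smaller estimate. Where hours barely overlap between specialties, this survey cannot separate the two.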